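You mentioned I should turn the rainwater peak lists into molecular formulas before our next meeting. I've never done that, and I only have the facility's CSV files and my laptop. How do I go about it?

Use a free formula assignment tool, which will run comfortably from your laptop. If you don't code, I'd start with the browser-based ICBM-OCEAN. Formularity is a Windows alternative, and MFAssignR is a good choice if you know some R, since it covers noise, isotopes and recalibration. Run the tool's example data first, then take one sample all the way through.

Ask the facility for the instrument type, polarity, mass accuracy and blank files, and whether the lists are internally calibrated and contain measured m/z or neutral masses. You need accuracy of about 1 to 2 ppm, typical of calibrated Orbitrap or FT-ICR data, or many peaks will stay ambiguous. Copy the CSVs and arrange the mass and intensity columns to match the example, keeping every decimal place.

For negative electrospray, assume singly charged, deprotonated ions. Start with m/z 100 to 800, signal-to-noise above 6, and a tolerance of 1 ppm for FT-ICR or 2 ppm for Orbitrap. Allow up to 50 carbons, 100 hydrogens, 25 oxygens, three nitrogens and one sulfur, then test whether adding one phosphorus changes much. In positive mode, allow protonated ions and sodium adducts.

Keep formulas with H/C between 0.3 and 2.5 and a whole, non-negative number of double bond equivalents. Let O/C reach about 2, because default limits can discard the small acids and organosulfates common in rain. Have the tool flag isotope peaks, and remove anything less than about five times its blank intensity.

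To check the result, plot ppm error against m/z. You want a narrow band around zero, and an offset or slope means the list needs recalibrating. Where several formulas fit, favour the one supported by isotope peaks or a CH2 series, and otherwise mark it ambiguous.

For the meeting, bring the formula list, your settings, the fraction of peaks assigned and a van Krevelen plot (H/C against O/C). One well-checked sample is a useful start.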